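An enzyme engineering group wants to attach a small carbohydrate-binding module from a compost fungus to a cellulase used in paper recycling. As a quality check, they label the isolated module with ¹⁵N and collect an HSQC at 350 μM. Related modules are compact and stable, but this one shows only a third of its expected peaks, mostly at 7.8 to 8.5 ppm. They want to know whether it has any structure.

A rigid residue's linewidth grows roughly with particle mass, so a cluster of ten folded modules has core lines about ten times broader. Those fade into noise while mobile segments stay visible. Aggregation can therefore imitate unfolding, and separating the molecules should distinguish the two.

Accordingly, dilute to around 20 μM, collect many more scans, and titrate CHAPS toward 10 mM before rejecting the module. Newly dispersed peaks indicate a probable fold. Detergent that loosens these contacts might loosen functional ones too, so test any protein partner without it, putting the label on that partner.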